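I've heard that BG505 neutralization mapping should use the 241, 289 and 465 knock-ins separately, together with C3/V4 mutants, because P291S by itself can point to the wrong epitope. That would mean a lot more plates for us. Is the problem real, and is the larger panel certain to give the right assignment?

Yes, it is real. Some guinea pig C3/V4 antibodies fail against P291S despite binding outside the hole. The known lineage tolerates S241N and needs glycans 339, 363 and 392, which the larger panel reveals.

The panel's overall accuracy hasn't been established, though, and its readings overlap. Altering 357–360 or 396 also weakens C3/465 antibodies, T465N affects several epitopes, and S241N stops some fusion-peptide antibodies. Run the extra plates, interpret the losses jointly, and verify your hole assignments by negative-stain electron microscopy.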